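Remove most of a receptor, a pharmacologist would assume, and its signal should fall in step. But the spontaneously active receptor US28 can signal strongly even when undetectable by blot, probably because traces nearly saturate its pathway. Output near a plateau says little about how much machinery has been lost.

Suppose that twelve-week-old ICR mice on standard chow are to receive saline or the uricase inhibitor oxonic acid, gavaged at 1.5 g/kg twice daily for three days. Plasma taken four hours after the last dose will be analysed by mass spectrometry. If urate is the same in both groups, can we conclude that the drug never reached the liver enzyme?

This also infers an activity from its downstream consequence.

| Role | Cells | Mice |
|---|---|---|
| What is reduced | Receptor | Active uricase |
| What persists | Signalling | Urate clearance |
| Tempting error | The receptor is unimportant | The drug never arrived |

We cannot draw that conclusion. Partly inhibited uricase probably still copes, and this regimen can give saline-like urate at four hours.

Remember that laboratories report mixed outcomes. These ICR mice reach only about 120 µM even with 1.5 g/kg of the precursor inosine in each dose. Kunming mice can show higher urate, plus kidney injury, on oral inhibitor alone at 250 mg/kg daily for seven days.

Test your own conditions instead of borrowing expectations from injections. Pilot saline, inhibitor, inosine and both, with samples around one, two, four and eight hours. Look for an early peak with inhibitor alone, or a greater rise with both than with inosine.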